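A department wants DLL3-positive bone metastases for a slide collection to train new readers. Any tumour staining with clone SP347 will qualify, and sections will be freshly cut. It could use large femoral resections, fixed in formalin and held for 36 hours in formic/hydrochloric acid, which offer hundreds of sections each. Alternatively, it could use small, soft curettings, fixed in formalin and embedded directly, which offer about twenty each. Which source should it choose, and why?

Model answer: One source undergoes a long, harsh treatment before detection, and specimens will then be selected for showing any signal at all. Such selection is safe only if the treatment can do nothing but subtract. A treatment that alters the specimen may also make a detector respond where the target is absent, and a generous threshold will admit those cases.

Here the treatment is the acid bath. Some resections could qualify without expressing DLL3, so trainees would learn an artefact as their example of a positive, while real low expressers might be missed.

The department should choose the curettings. Formic/hydrochloric acid for 24–48 hours can give negative cells membranous SP347 staining, as well as weakening true staining, even after formalin fixation. This is known from only a few cell lines, and the mechanism is unknown. Genuine expression is typically granular and cytoplasmic, so readers should record the two compartments separately. Any resection that is stained and shows only membranous signal should be labelled "indeterminate, possible decalcification artefact" and kept out of the collection, however many cells stain, until undecalcified tumour, ideally from the same lesion, establishes its status.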